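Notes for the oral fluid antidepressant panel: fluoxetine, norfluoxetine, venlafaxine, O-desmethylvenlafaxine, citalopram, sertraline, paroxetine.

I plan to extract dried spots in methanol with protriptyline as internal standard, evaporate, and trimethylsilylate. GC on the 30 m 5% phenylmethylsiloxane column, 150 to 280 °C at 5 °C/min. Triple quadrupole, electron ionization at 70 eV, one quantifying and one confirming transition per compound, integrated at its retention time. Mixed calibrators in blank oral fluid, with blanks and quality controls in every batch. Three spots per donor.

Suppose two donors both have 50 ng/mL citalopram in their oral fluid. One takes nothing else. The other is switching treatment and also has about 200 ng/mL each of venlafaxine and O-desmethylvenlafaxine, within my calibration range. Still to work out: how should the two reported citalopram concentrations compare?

Let's follow a citalopram molecule from the second donor. It dries on the paper, waits, dissolves in methanol and is dried again. It is fairly stable and involatile, and any losses during these steps should be the same for both donors. Then the silylating reagent arrives. Our molecule has no hydroxyl or NH group, so it stays unchanged, while protriptyline does react. Could the extra drugs take reagent away from that internal standard? They amount to roughly tens of nanograms per spot against milligrams of reagent, so competition is negligible.

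After waiting in the autosampler, our molecule is vaporized and settles at the head of the column. Here we meet the more serious possibility. Citalopram, venlafaxine and O-desmethylvenlafaxine all carry dimethylamino groups and give a strong m/z 58 fragment under electron ionization. If we use a transition from that ion and they reach the source together, an eightfold combined excess could certainly inflate the citalopram signal.

But do they arrive together? As the oven warms, the venlafaxine compounds move ahead, while citalopram is retained longer. At 5 °C per minute, we expect a gap of roughly minutes between peaks only seconds wide. Assuming similar responses, about 2% of their combined signal would have to trail into citalopram's window to add 15%. That would take severe tailing or overload, which is unlikely within the calibration range. By the time our molecule is ionized, their ions are long gone. Protriptyline can be measured through its own aromatic fragments, so the denominator should be unaffected too.

We should therefore report about 50 ng/mL for both donors, agreeing within ordinary assay precision. The second donor may show extra, earlier peaks in a shared transition, but they fall outside citalopram's integration window and do not add to its result.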